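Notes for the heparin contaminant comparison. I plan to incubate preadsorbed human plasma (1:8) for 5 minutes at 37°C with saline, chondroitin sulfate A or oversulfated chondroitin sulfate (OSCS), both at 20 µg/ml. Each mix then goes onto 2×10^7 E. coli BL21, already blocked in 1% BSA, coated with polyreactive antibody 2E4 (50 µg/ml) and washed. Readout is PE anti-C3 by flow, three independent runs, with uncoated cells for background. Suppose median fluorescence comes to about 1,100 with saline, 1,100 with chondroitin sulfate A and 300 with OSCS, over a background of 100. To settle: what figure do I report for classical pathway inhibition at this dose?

Antibody 2E4 bound to the bacteria recruits C1, which leads through C4 and C2 to covalent deposition of C3 fragments on the cell surface. Preadsorbing the plasma removes its own antibacterial antibodies, so the signal above uncoated cells measures deposition triggered by 2E4. PE fluorescence on a linear scale is roughly proportional to bound C3, so I can subtract background and take a ratio.

Could direct activation of the alternative or lectin pathway be supplying much of the signal? Both would also act on uncoated bacteria, and those read only 100 against 1,100 for coated cells. Antibody-independent deposition is therefore small and is removed by the subtraction. Any alternative pathway amplification on coated cells still depends on the classical trigger.

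The specific signal is 1,100 − 100 = 1,000 with saline, the same with chondroitin sulfate A, and 300 − 100 = 200 with OSCS. Inhibition is 100 × (1 − 200/1,000) = 80%.

I will report that OSCS at 20 µg/ml inhibited classical pathway C3 deposition by about 80% in 1:8 plasma, while chondroitin sulfate A at the same dose gave no inhibition. That contrast ties the effect to oversulfation, since the ordinary polymer does nothing. For the final figure, I will calculate the percentage within each run from its own saline and background values, then give the mean and standard deviation of the three runs.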